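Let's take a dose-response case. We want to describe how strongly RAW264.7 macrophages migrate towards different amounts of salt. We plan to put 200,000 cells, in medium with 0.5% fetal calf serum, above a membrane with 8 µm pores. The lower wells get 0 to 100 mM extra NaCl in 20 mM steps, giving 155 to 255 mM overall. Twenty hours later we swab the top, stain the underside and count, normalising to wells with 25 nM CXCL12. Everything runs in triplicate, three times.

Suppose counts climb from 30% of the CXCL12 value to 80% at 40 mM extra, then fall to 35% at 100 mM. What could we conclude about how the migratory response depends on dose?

At face value, we have a bell-shaped response, with migration strongest at 40 mM extra NaCl and weaker above it. But a cell is counted only if it survives, crosses and stays attached. Adding 100 mM NaCl adds nearly 200 mOsm/kg, taking the medium to roughly 500, and because salt spreads through the membrane within hours, even cells on top spend most of the assay near that level. In low serum, 20 hours of this could well kill or disable a substantial fraction. Losing a little over half would explain the whole fall from 80% to 35%, and normalising to CXCL12 wells at normal salt cannot correct for that.

We therefore need viable cell counts after 20 hours at each dose, ideally alongside a test of whether the cells can still migrate towards CXCL12 in that salt concentration. For now, we can conclude that migration rises up to 40 mM extra, since toxicity would work against that rise. We cannot call 40 mM the optimum or interpret the decline as weaker attraction.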